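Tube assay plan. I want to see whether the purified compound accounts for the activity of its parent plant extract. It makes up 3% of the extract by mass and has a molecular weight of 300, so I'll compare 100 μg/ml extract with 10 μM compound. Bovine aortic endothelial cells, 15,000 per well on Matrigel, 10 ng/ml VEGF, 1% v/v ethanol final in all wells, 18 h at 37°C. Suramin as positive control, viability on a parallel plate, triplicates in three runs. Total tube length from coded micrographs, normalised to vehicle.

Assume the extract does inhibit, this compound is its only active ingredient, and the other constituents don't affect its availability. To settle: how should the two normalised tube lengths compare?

The first question is what dose a cell meets in each well. Extract at 100 μg/ml supplies 3 μg/ml of the compound, and 3 mg/l divided by 300 g/mol is 10 μM. With availability unaffected by the other constituents, a cell settling onto the Matrigel encounters the same free concentration in either treatment. It attaches within roughly the first hour, then migrates and forms cords over the following hours. Any binding to the gel or decay of the compound should follow the same course in both wells.

Throughout this period the cell also experiences 1% ethanol, about 170 mM, which is enough to alter endothelial signalling and migration somewhat. However, the vehicle, extract and compound wells all receive it. A shifted baseline divides both results by the same number, and any change in sensitivity to the compound applies equally to both. Ethanol would spoil the comparison only if it nearly abolished the vehicle network, leaving nothing to inhibit. That is unlikely at this concentration and would be obvious in the micrographs, with suramin providing a further check on the usable range.

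By 18 hours the network should be established, and although some cords may be beginning to retract, all wells are read at the same age. Any injury from the compound would likewise be shared, and the parallel viability plate addresses whether the shortening reflects cell death.

The two normalised tube lengths should therefore be equal within experimental scatter, with both below the vehicle value of 1. If the extract gives 0.4, for example, 10 μM compound should also give about 0.4. The doses are correctly matched, and the planned comparison is a sound test of that prediction.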